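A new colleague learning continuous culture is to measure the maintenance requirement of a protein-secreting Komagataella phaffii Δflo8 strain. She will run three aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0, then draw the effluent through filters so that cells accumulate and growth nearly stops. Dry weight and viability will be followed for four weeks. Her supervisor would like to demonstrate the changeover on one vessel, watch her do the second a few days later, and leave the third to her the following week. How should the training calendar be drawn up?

Give every vessel a switch date before inoculation, at about 12 days of chemostat operation. To spread the lessons out, stagger the inoculations so that each culture still gets the same time in the chemostat.

A beginner may reason that any day will do once five volume changes have passed, which here takes just over eight days. That rule describes replacement of the medium and does not guarantee that the cells have stopped changing. In this strain at 0.025 h⁻¹, waiting 18 days instead of 12 nearly doubles the maintenance requirement in the retentostat that follows, and it lowers viability and biomass yield. The trainee's solo run could look badly handled simply because it waited longest. Holding all three until the last lesson would risk high maintenance in all three. After a 12-day chemostat, viability stays high through the four weeks.

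She may well ask why six days, only about five doublings, should matter so much. The mechanism is unknown, and the calendar does not depend on it. Confirm steady state and switch each vessel on its own twelfth day.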